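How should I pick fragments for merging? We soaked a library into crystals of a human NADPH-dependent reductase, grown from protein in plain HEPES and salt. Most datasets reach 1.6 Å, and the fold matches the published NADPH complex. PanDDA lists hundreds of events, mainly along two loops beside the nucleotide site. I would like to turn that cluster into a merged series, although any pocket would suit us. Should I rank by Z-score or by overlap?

Best answer: Your cluster borders an empty cofactor site. Without NADPH, those loops may vary between crystals, and PanDDA reports departures from the average whether or not they are ligands. Sharp diffraction and a matching fold cannot exclude this, so either ranking could have you merging noise.

Since you don't need that pocket, co-crystallize with saturating cofactor and rescreen. Aim for L/(L + Kd) above 0.95, where L is free cofactor in the drop. First check that about 40 solvent-only crystals show no recurring loop events, then merge convincing ligands from the new screen.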